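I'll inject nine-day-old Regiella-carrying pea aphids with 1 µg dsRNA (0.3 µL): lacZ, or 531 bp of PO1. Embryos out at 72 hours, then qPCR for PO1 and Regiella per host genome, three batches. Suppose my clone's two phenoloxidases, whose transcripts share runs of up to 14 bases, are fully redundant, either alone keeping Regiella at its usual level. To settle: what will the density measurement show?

Your prediction turns on whether PO2 keeps working, so the main thing to consider is whether the PO1 dsRNA could silence it too. Dicer will cut your 531 bp fragment into small RNAs of about 21 bases, and efficient cleavage generally needs close pairing over most of that length. Shared runs of at most 14 bases make that unlikely. Seed matches can cause weak repression, but each is diluted in a diverse pool of small RNAs, and you would need to lose much of PO2's activity to defeat full redundancy.

The injection itself could also shift immunity or symbiont numbers, but your lacZ animals receive the same wound, volume and RNA dose, so that should affect both groups alike.

You should therefore see about the same Regiella per host genome in the PO1 and lacZ groups at 72 hours, a ratio near one, even if PO1 transcript falls substantially. PO2 will hold the density at its usual level. That flat result wouldn't show that phenoloxidase is irrelevant to Regiella, and by itself it couldn't distinguish redundancy from no role. For that, you would need to knock down both copies together and confirm the loss of enzyme activity.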